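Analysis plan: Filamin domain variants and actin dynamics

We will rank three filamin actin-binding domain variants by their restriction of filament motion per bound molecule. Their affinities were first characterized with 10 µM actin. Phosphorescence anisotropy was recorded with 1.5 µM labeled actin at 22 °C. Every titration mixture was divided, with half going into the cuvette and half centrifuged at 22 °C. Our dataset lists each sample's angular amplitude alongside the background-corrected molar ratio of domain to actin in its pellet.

Occupancy will be taken directly from the listed pellet ratios. Comparisons per molecule can be distorted when occupancy is predicted from constants fitted at another actin concentration, because those constants may transfer for only some variants. Here, each ratio comes from the very mixture used for spectroscopy, and the 10 µM characterization enters no calculation. No additional binding experiment is therefore required. We will plot angular amplitude against pellet ratio for each variant and rank the magnitudes of the initial slopes, reporting their uncertainties.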